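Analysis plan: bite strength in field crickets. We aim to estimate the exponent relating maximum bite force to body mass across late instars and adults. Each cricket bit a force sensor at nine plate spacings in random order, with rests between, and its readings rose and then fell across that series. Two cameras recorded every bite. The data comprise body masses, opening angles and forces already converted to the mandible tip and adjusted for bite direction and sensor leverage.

We will take each cricket's highest standardised force, regress its logarithm on log mass, and report the slope with its confidence interval.

Opening angle can bias such a slope when animals are measured at only one gape. The best angle may change with size, leaving some sizes further below their peak than others, and optima must then be estimated by size class. Here, every cricket's series passes through its own peak, so that force has been measured wherever it lies. We will therefore apply no angle correction.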